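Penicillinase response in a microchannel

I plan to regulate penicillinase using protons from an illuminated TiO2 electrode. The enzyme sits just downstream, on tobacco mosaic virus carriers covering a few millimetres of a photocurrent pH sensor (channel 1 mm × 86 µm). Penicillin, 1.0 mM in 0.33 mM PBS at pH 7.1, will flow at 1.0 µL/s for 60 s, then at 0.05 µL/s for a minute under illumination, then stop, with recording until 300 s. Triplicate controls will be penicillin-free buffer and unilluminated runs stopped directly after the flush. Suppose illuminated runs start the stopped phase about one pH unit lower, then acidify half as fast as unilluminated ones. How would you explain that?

The illuminated runs include a minute of slow flow that the dark controls lack, so the enzyme could have a head start in making acid and using up substrate. However, the channel holds only 0.086 µL per millimetre, so 0.05 µL/s moves liquid at about 0.6 mm/s. Solution crosses the enzyme patch in roughly five seconds and is continually replaced, a small head start against a three-minute stopped recording. Even a full unit's drop takes only about 0.1–0.15 mM acid in this buffer, so most of the penicillin would remain.

The best explanation is therefore the intended one. Water oxidation at the illuminated TiO2 releases protons, which flow onto the enzyme and lower the pH to about 6.1, as the penicillin-free runs should confirm. This moves penicillinase to the acidic side of its optimum, so it produces penicilloic acid more slowly. Phosphate buffers less strongly at 6.1 than at 7.1, so unchanged activity would make the pH fall faster. The halved slope thus indicates real downregulation and, if anything, understates it.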